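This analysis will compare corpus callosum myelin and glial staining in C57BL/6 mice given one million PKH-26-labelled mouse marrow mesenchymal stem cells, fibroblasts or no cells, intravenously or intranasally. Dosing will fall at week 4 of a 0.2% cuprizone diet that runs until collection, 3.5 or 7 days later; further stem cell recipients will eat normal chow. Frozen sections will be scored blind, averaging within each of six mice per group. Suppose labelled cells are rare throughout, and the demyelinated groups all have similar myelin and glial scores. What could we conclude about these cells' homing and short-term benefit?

Let's start with where the cells could go. After intravenous injection, most stem cells of this kind lodge in the lungs, and after intranasal dosing, much of the dose is cleared or swallowed. We would therefore need substantial recruitment by the lesion to see many in the corpus callosum.

We might wonder whether cuprizone, still in the diet, kills the cells before they can act. To explain the result, it would have to remove most of them within 3.5 days. But at this dose its toxicity falls mainly on mature oligodendrocytes, while microglia, astrocytes and progenitors proliferate in the same tissue. We also have recipients on normal chow, and labelled cells are rare there too. Those mice have no lesion to attract cells, so they don't strictly exclude toxicity, but poor entry explains both groups without it.

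Could we be missing cells because the label has faded? PKH-26 normally lasts well beyond a week, and frozen sections preserve it provided we avoid lipid solvents. The likelier error runs the other way, since dye can pass to host phagocytes, so even our rare signals may not be living donor cells.

Then we ask how much benefit we could have seen. With six mice per group, the 95% interval around a difference is roughly 1.3 standard deviations either way, and a week of continuing injury gives little time for repair.

So we can conclude that these cells showed no appreciable homing to the demyelinated corpus callosum by either route, and no detectable myelin or glial benefit over fibroblasts or no cells at 3.5 or 7 days. That is a sound negative result for this dose and schedule. It leaves open modest effects, later ones, and benefit after cuprizone withdrawal.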